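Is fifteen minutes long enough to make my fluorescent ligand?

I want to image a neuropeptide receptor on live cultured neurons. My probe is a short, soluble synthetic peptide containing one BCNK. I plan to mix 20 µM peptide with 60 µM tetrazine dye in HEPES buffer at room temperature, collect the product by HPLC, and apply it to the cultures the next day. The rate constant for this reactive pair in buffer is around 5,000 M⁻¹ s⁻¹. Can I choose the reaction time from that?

Use the rate constant and keep your fifteen-minute incubation. Predictions of this kind become unreliable when the BCNK sits on a living cell during the reaction. There, labeling can slow to a crawl within a couple of minutes, and the fraction has to be measured against an independent reference. Not every lab finds this, so test it if you ever label the receptor directly. Your reaction takes place between two dissolved molecules and is over a day before they meet a neuron.

Here is how to proceed.

1. Find the lowest dye concentration the mixture will reach. A threefold excess is noticeably depleted, so use 60 − 20 = 40 µM for a conservative estimate.
2. Put that value into f = 1 − exp(−k[dye]t). The product k[dye] is 0.2 s⁻¹, which gives 99% conversion within about 23 seconds. Even if your rate constant were ten times too high, four minutes would be enough.
3. Mix the reagents, check that everything stays dissolved, and leave the tube in the dark for fifteen minutes. There is no need to warm it or add more dye.
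4. Run the HPLC, monitoring both peptide and dye absorbance. Compare the trace with those of the starting materials. The original peptide peak should be essentially gone, while some free dye will remain because you added an excess.
5. Collect the conjugate and confirm its mass, as you would for any new probe.
6. Remove the HPLC solvent, redissolve the product in a buffer your neurons tolerate, and find its concentration from c = A / (εl), using the dye's absorbance A, its extinction coefficient ε and the path length l.

You can treat the isolated product as carrying one dye per peptide. Then do the normal binding titration, with excess unlabeled ligand as a specificity control, since attaching a fluorophore can change affinity.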